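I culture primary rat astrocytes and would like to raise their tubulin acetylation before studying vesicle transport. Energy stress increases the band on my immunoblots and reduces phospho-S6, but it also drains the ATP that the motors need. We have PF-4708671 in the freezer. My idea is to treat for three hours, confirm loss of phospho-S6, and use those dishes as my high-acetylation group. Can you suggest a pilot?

A quick phospho-S6 check could lead you to label your least acetylated cultures as the high group. Energy stress leaves S6K1 idle and dephosphorylated at Thr389. Your compound leaves it idle and heavily phosphorylated, possibly shrinking the cytoplasmic pool that helps keep tubulin acetylated. I would expect a weaker band, fading further with dose and exposure.

That expectation is borrowed from limited work in cancer cells, so check it in astrocytes before filming anything. Compare several concentrations at three hours, then several harvest times at about 10 µM. Give each a vehicle partner and run your usual stress beside them. From the same extracts, blot acetylated tubulin, phospho-Thr389 and phospho-S6, each with its total protein. Express the acetylated-to-total tubulin ratio relative to vehicle.

If phospho-Thr389 rises while phospho-S6 and acetylation drop, the compound is active but unsuitable for your purpose. An HDAC6 inhibitor is a more direct way to raise acetylation. Avoid reading the drop as proof that catalysis is required, since the drug alters activity and phosphorylation together.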